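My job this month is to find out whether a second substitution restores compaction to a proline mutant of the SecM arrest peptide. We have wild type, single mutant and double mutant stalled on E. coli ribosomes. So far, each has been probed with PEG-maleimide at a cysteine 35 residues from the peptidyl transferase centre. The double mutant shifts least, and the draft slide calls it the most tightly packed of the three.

What would make that band faint? Burial would, but so would a chain that labels poorly even after emerging. Exposed labelling can differ about twofold between constructs, and extended chains can be the lower ones. The slide could therefore be backwards.

I need three full profiles, with single cysteines every five residues from 20 to 45, labelled side by side. For each lane I will subtract background and compute shifted/(shifted + unshifted). Then I will scale each profile to its own outer plateau and note between which positions it drops through 0.5. Any profile lacking a floor or plateau gets extra positions.

Rescue now has a clear meaning: the double mutant's drop should move outward from the proline mutant's towards the wild type's, showing that more residues fit inside. I expect positions 25 and 30 to be the most telling.

I will also check that RNase makes the protected sites reactive. Stalling needs its own assay, since recovering compaction does not guarantee recovering arrest.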